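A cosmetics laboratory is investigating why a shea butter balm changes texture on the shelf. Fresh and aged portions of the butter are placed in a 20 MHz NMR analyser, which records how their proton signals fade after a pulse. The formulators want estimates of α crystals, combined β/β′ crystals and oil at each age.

Proton signals add, and each phase contains varied environments. One function per phase therefore leaves β/β′ signal over, which masquerades as α.

Hence write y(t) = Σcᵢfᵢ(t), with cᵢ ≥ 0, and fit 100 µs of FID joined to CPMG echoes, which resolve slower decays. Confine α to exp[−½(t/T)²], T = 11–13 µs. Represent β/β′ by exp[−½(Bt)²]·sin(At)/(At), A = 0.145–0.190 rad/µs, with B calibrated and fixed, plus 17–45 µs exponentials. Include semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s) exponentials.

Normalised class sums estimate the fractions. These windows come from cocoa butter, so verify shea by diffraction.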